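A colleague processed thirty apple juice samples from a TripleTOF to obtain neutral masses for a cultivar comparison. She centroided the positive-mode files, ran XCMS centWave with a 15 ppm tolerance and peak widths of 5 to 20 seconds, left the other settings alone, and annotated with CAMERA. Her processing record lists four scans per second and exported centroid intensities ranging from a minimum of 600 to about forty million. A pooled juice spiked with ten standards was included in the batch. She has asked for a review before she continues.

Her peak picking is reasonable, and she can continue with it.

The concern with centroided TripleTOF files is centWave's default `prefilter = c(3, 100)`, which drops any trace lacking three scans of at least 100. Where the exported values are small, this removes weak adducts and fragments while sparing most protonated ions. The feature table looks healthy, but CAMERA, which needs two related ions, assigns few masses.

However, that threshold applies to the numbers in the file, whose scale depends on the centroiding software as well as the instrument. Her minimum is 600, and even a five-second peak covers twenty scans. Real traces already pass, so there is no reason to repeat the picking with the prefilter disabled.

What remains is the ordinary annotation check:

1. List the adducts and fragments of the ten standards from the raw spectra of the spiked pool, and confirm that they co-elute.
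2. Take the existing features and group them by retention time with `groupFWHM`. Run `findIsotopes` and `findAdducts` in positive mode, with and without `groupCorr` between them. Lower the correlation cutoff if known partners separate.
3. Count the standards given correct neutral masses. For each miss, establish whether the companion was undetected, placed in another group or absent from the adduct rules.
4. Overlay extracted ion chromatograms for the assignments that matter to the cultivar comparison, because a neighboring compound can imitate a water loss. Examine unusual mass errors too, since [M+Ca-H]+ is only about 9 mDa below [M+K]+.
5. Carry unannotated features forward as tentative [M+H]+ candidates. Some compounds give only one detectable ion even when processing is sound.

Once the standards check out, she can go on to compare the cultivars using the feature table she already has.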